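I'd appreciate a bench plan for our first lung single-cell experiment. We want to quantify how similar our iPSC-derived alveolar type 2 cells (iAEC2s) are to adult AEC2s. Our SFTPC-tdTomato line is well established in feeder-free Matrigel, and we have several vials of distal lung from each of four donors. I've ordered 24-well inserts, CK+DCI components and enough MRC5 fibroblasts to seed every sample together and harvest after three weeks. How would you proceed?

Reserve the fibroblasts for the adult cells, and use two plating dates. In under a week or so, MRC5 cells reduce SFTPC and NKX2-1 in iAEC2s and drive a subset toward a KRT17-positive transitional identity, making them look less like primary cells. Three weeks is also too long, because iAEC2s reach confluence about three times sooner and gain KRT8 and KRT17 with time.

1. Run a pilot. The dates below are working values, and the fibroblast evidence covers just one iPSC line, feeder line and medium. Check your growth rates, and measure SFTPC and KRT17 after a week with and without MRC5.
2. On day −21, seed 5,000 sorted adult AEC2s and 50,000 fibroblasts per insert in 100 µL of 1:1 Matrigel and medium. Do not passage them, as that reduces SFTPC and colony formation.
3. On day −7, plate dissociated iAEC2s without fibroblasts in Matrigel droplets at 400 cells/µL. Control for format with feeder-free inserts holding 10,000 cells in 100 µL of the 1:1 mixture.
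4. Give CK+DCI every other day, with 500 µL beneath each insert.
5. On day 0, when confluence is similar, harvest everything. Also isolate uncultured AEC2s from the same donors' vials, since culture lowers maturation and immune gene expression.
6. Sort live cells, taking EPCAM-positive cells from cocultures. Expect the iAEC2s to be over 95% tdTomato-positive, but do not gate on the reporter, which would discard drifting cells.
7. After sequencing, look for clusters low in SFTPC and high in KRT17, KRT8 and CLDN4.
8. Calculate Pearson correlations between samples across about 3,000 variable genes. Score maturation within cell cycle phases, because iAEC2s divide much more and proliferation goes with lower scores.

When you write this up, explain that feeders and time in culture differed, so cell origin alone cannot account for every difference.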